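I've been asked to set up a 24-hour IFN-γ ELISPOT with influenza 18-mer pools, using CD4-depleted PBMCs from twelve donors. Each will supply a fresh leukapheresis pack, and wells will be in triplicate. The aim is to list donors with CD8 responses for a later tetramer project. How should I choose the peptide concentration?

Running short of cells is no concern with whole leukapheresis packs.

I am, though, picking one dose for peptides that two subsets can recognise, and favouring one subset can understate the other. CD8 cells need about 3 µg/ml of each 18-mer. On thin evidence, and for no known reason, that level gives CD4 counts about a third of those at a tenth of the dose. A comparison of the subsets would be skewed.

But that can mislead me only if CD4 spots are part of the answer. Any CD4 cells that escape depletion may well respond poorly, and my list concerns CD8 responders alone. I'll use 3.3 µg/ml per peptide throughout, with the usual DMSO and positive controls, and no second dose.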